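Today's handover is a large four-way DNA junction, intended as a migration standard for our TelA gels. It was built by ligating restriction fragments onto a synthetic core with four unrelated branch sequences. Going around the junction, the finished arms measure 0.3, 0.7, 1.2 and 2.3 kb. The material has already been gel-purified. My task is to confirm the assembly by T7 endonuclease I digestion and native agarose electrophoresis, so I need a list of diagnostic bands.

I start by adding the lengths of neighbouring arms, because cleavage of two opposing strands leaves them in pairs. One cleavage direction gives 0.3 + 0.7 = 1.0 kb and 1.2 + 2.3 = 3.5 kb. The other gives 0.7 + 1.2 = 1.9 kb and 2.3 + 0.3 = 2.6 kb. Each pair totals 4.5 kb, as it must.

Would I expect free arms to dominate instead? I would if a hyperactive TelA mutant had formed the junction at a perfect inverted repeat, and I would allow for it if only the repeat's centre were asymmetric. This core has four unrelated branches, though, and merely shares a gel with TelA samples. The usual prediction stands.

I will run a short digest beside untreated material and a ladder covering these sizes. The two cleavage directions need not be used equally, so one pair may be stronger. If the slow band gives way to the predicted pairs only when nuclease is present, I will record the assembly as confirmed and aliquot it.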